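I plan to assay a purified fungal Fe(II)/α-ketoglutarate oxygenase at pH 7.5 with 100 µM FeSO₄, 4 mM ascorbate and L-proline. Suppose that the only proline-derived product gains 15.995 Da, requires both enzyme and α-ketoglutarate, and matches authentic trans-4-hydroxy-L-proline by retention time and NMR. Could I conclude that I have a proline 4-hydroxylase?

The thing to examine is the surplus of a reactive ingredient, because a surplus can do chemistry of its own. In protein labelling, excess maleimide dye meant for a cysteine will, given time, attach to amines too. In assays like yours, spare Fe(II) can turn an endoperoxide into an isomer of the same mass, probably by attacking the O–O bond.

That requires a peroxide product, however. Yours is a stable alcohol, formed by adding one oxygen at a C–H bond, and it offers no O–O bond to cleave.

So yes, that result would establish proline 4-hydroxylase activity in vitro. Keep the 100 µM iron and the ascorbate, run the assay as planned, and report the product as the enzyme's own.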